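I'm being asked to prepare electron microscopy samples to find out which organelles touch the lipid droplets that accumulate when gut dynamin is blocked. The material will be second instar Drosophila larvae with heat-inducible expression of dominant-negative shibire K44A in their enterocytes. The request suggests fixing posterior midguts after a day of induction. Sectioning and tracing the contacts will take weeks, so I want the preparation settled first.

I can't trace contacts around droplets that have gone. With this mutant in second instar enterocytes, the posterior midgut is mostly filled at 6 hours and almost empty at 24, so the suggested timing would waste the sectioning.

First I'll compare Nile red stains at 0, 6 and 24 hours with identically warmed driver-only controls. Six hours needn't be the peak, but I only need plentiful droplets. Unless those stains show a better window, I'll fix each batch 6 hours after its shift and embed those whose stained siblings are loaded.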